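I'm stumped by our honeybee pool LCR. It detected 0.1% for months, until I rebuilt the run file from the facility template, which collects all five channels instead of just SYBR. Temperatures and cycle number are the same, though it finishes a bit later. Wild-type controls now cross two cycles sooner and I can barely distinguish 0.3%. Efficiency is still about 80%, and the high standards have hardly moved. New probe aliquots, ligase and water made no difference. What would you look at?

I'd look at the plate read first. On many cyclers, five channels take longer to read than one, and the ligase keeps working meanwhile. Even in a read 5 to 10 °C above the probes' predicted Tms, it probably joins briefly bound probes. Matched probes have mostly ligated already, so the extra seconds mainly feed background ligation. That fits your longer run, earlier controls and unchanged efficiency and high standards.

Switch back to SYBR only, using the original scan mode, and compare both files on the same cycler with wild-type, 0.1%, 0.3% and water wells. The wild-type should move back two cycles. If five channels are compulsory, divide the extra run time by the cycle number and shorten the read hold by that much, or as far as still gives reliable readings. Then recheck your detection limit.

If that doesn't restore it, compare hold times and ramp rates against an old run, since the template may have changed those too.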